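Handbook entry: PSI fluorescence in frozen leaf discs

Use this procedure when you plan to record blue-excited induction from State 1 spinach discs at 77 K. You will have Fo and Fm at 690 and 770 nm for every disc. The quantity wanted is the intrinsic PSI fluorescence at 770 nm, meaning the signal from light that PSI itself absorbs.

1. Confirm the goal. Spillover estimates need a wavelength scan and an allowance for direct PSII emission, which mimics transfer. Here both contributions are removed together, so their split is irrelevant.

2. Calculate R = (Fm − Fo)/Fm in each channel, because R770/R690 gives the share that tracks PSII. This assumes pure PSII emission at 690 nm and unchanging intrinsic PSI fluorescence.

3. Keep the 770 nm channel and report Fm(770)·(1 − R770/R690). The subtraction leaves the intrinsic signal, so no further correction is needed.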